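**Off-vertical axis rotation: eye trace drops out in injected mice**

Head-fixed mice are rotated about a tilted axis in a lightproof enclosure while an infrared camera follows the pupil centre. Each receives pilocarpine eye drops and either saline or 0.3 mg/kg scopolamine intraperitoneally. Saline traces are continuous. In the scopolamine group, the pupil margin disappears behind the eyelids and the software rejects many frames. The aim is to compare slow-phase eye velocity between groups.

The usual first response is to add more pilocarpine or change to carbachol. Both act on the muscarinic receptors of the iris sphincter, which scopolamine is blocking, so you would still be competing with the antagonist while risking more systemic effects.

**Remedy:** Weaken the opposing muscle too. The dilator is driven by noradrenaline, whose release is reduced by the alpha-2 agonist brimonidine. Add brimonidine 0.2%/timolol 0.5% (Combigan) to the pilocarpine in every group and session, including baselines. Treating only the troublesome group would confound the drops with scopolamine.

1. Pilot in darkness with scopolamine-treated mice. An unvalidated starting dose is 1–2 μL of brimonidine/timolol on the recorded eye at injection, followed five minutes later by 1–2 μL of 1–2% pilocarpine.
2. Wick off the excess after each drop. Start recording about 15 minutes after the second.
3. Settle on the smallest dose that preserves tracking through the last rotation, and aim to finish within 90 minutes of injection.
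4. Log pupil diameter and correct the calibration for it. The groups may still differ despite identical drops.
5. Monitor alertness and temperature. Brimonidine can sedate mice and weaken their reflexes, and timolol can slow the heart. In saline animals, compare responses under the combination with those under pilocarpine alone.
6. Test the groups at matching times, since responses can decline somewhat on retesting.

If eye velocity is low under scopolamine, inspect the video before rejecting the run. The drug can reduce vestibular responses even when tracking is sound.

The advantage over pilocarpine alone rests on reported experience, so confirm it by measuring pupil size and usable frames in your pilot. Carbachol, other antagonists, higher scopolamine doses and the separate contribution of each ingredient remain untested.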